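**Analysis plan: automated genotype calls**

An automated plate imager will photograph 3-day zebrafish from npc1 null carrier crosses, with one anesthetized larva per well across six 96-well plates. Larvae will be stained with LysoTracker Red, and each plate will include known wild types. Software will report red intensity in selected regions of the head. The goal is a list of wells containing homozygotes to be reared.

Calls will use images taken after two hours in dye-free water. Immediately after staining, mutants are only slightly brighter than siblings, and a more precise camera cannot remove overlap between the animals themselves. The groups separate as siblings release dye that mutants retain.

Each batch will receive 1 µM dye for one hour and three rinses, followed by the two-hour hold in ample egg water, dark at 28.5°C. Start times will be staggered by the scan duration so that washout is equal across plates.

The score will be mean olfactory placode intensity minus background. Larvae that remain well above the faded wild types will be called mutant. If controls remain bright, or far more than a quarter of the offspring pass, we will change the water, wait and rescan.

Neither the interval nor the cutoff is established for this instrument. We will therefore scan a pilot plate at one, two and three hours and genotype every larva. Both settings will be fixed from the share of calls that are true mutants and the share of all mutants found.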